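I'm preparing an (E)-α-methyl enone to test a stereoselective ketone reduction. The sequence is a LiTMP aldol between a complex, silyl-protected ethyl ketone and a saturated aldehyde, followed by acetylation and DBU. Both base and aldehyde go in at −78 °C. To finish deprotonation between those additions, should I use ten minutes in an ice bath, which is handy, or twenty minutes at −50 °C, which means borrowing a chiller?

The options look interchangeable if the only job of that interval is conversion, with selectivity left to a later step. But conditions that hurry a reactive intermediate along can also change its structure. It may then give a different set of isomers, and subsequent reactions needn't bring those to the same destination.

In your case, warming may alter the enolate's geometry or aggregation, giving aldol diastereomers that eliminate less selectively. That mechanism hasn't been established. The practical finding, from a narrow range of ketones like yours, is that going above −30 °C leads to roughly one part Z for three parts E. The ice bath could therefore give a perfectly convincing aldol reaction and still leave you a mixed substrate. Two alcohols from your reduction might then be blamed on poor facial selectivity when they actually differ at the alkene.

Borrow the chiller. The temperature of enolization can decide E/Z two reactions later, and you shouldn't expect a cold aldehyde addition or extra DBU to rescue it. With the ketone at about 0.05 M in THF, add 2 equivalents of LiTMP dropwise and stir for 30 minutes at −78 °C. Hold the solution itself at −50 °C for 20 minutes, which should suffice for full aldol conversion. Recool, add 1.5 equivalents of aldehyde, and allow 2 hours. After acetylation and elimination, check the vinyl region by NMR before starting any reductions.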